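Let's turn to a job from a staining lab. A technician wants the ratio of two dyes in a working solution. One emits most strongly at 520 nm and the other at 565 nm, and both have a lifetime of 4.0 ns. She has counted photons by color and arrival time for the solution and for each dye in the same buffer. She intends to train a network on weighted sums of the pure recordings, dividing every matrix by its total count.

These data arise as each laser pulse excites molecules and the detector sorts their photons, building one decay per wavelength. When spectra nearly coincide and lifetimes differ, we drop dim channels and equalize the decay heights, lest the network learn spectral quirks that real mixtures lack.

But look at her lifetimes. They are identical, so equalized decays would look alike at every ratio. Her information is in the two separated bands. She should keep one divisor per matrix, train as planned, and run the usual check on known mixtures.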